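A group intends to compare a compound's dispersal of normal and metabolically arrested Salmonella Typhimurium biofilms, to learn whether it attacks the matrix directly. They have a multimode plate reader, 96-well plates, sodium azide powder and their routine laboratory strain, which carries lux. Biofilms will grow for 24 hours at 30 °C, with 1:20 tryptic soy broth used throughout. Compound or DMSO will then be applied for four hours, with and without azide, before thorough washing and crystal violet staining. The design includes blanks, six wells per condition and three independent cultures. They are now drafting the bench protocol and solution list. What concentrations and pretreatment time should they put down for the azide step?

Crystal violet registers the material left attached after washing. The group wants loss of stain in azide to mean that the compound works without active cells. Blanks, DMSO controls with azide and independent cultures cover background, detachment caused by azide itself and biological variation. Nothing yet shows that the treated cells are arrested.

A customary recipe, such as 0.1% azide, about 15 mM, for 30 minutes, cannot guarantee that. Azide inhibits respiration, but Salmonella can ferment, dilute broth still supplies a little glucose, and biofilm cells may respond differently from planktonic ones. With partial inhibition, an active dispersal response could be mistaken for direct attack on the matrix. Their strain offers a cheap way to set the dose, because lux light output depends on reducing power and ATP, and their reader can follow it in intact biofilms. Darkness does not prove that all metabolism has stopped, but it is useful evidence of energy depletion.

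The series must therefore extend far enough to extinguish the signal, and knowing how azide acts does not say how far that is. As an empirical matter, silencing an established Salmonella biofilm in this medium can take around 6% (w/v), roughly 0.9 M, for two hours. Support for that figure is thin and the reason for it is unknown, so it needs testing on their strain.

The solution list should specify 10% azide in 1:20 broth, 2 g made up to 20 mL, diluted in the same broth to 0.5, 1, 2, 4, 6 and 8%. These amounts can kill, and require fume-hood weighing and hazardous-waste handling away from all acid. They should apply all seven concentrations and azide-free broth to one plate of 24-hour biofilms, reading light every 15 minutes overnight at 30 °C.

They should put down 6% for two hours as the starting condition, then adopt the lowest dose and shortest pretreatment that keep light at background for the whole four-hour assay. Because inhibition can reverse, azide must stay at full strength when compound or DMSO is added.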